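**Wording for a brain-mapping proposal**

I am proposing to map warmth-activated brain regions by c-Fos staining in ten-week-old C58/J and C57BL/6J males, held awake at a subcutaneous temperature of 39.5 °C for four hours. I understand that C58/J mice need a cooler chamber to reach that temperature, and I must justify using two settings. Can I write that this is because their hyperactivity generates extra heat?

You can offer that as a possibility, but "because" claims too much. A mouse that sheds heat poorly, or makes more metabolic heat even while still, could show the same pattern.

The difference itself justifies your design, and you can state it directly: "C58/J males reach 39.5 °C at a chamber temperature of 33.5 °C, compared with 38.5 °C for C57BL/6J males, despite being cooler at rest. Heat generated by activity may contribute." You can add that the higher setting carries a risk of taking C58/J beyond 40 °C.

Include a preliminary run in which two or three C58/J mice are monitored next to C57BL/6J at 33.5 °C, under a removal limit agreed with your veterinarian. Warm the air further only if they settle below target, and verify the chosen setting over four hours. Give air temperatures as well as body temperatures, particularly as c-Fos may respond to warmth sensed at the skin.

Base the two settings on measured body temperature, and keep hyperactivity in the proposal as a hypothesis.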